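A double-alanine mutation in a predicted LC3-interacting region (LIR) can leave most ATG8 binding intact. In the transcription factor LMX1B, overexpressed in human cells, it weakens pull-down with LC3B and GABARAP-L2 compared with wild type, but barely affects the other four paralogs. The mutant also drives transcription and protects cells against rotenone about normally. If you tested only LC3B, you would call it binding-deficient and could mistake its normal function for evidence that ATG8 binding is dispensable.

**What should I build?**

Alongside the mutant with alanines at core positions 0 (the aromatic residue) and +3, build a ten-residue deletion from −1 through +8, covering the core and its C-terminal flank. In LMX1B, this deletion substantially weakens binding to all six paralogs while preserving nuclear localization and turnover. It lowers reporter activity and fails to restore target gene expression or protect against rotenone, although it still restores LC3B puncta under some conditions.

**Why does the deletion weaken binding more broadly?**

Loss of flank contacts is the likely explanation, although residual core contacts in the alanine mutant or altered conformation in the deletion could also account for the difference.

**When can I call a mutant binding-deficient?**

Pull down wild type and both mutants with all six GFP-tagged paralogs and GFP alone. Blot 5% inputs and p62 as a positive control, normalize to input and recovered bait, and repeat. If a mutant binds much less to every paralog that wild type binds, use it, preferring the alanine mutant if both qualify. If neither qualifies, look for another site, and do not read normal function as ATG8 independence.

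**Does a defect in the deletion prove that binding matters?**

No. Weak ATG8 binding is the likely cause in LMX1B, where depleting LC3B or GABARAP-L1 lowers wild-type activity on most reporters, although depletion also lowers the deletion's activity on some. Removing ten residues could separately damage the protein. Confirm abundance, localization and ATG8-independent activities, such as DNA binding. Normal results support a role for ATG8 binding but cannot exclude direct damage to transcriptional activation.

**Will my protein behave this way?**

The functional contrast between the LMX1B mutants holds in HEK293T cells and in dopaminergic neurons from at least one human stem cell line. The binding pattern is not universal: in the related LMX1A, the matching alanine mutation does not even weaken LC3B binding. The LMX1B motif is unusual, with a core proline and few upstream acidic residues, and the pattern is unproven for canonical LIRs or at endogenous expression. Whatever your motif, build both mutants and let the six-paralog panel decide which, if either, to use.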